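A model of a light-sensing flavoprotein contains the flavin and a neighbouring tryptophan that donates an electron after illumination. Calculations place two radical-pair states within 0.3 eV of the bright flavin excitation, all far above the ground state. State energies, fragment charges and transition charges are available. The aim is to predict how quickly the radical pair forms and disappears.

Use multistate fragment charge difference, and include the ground state G. To see why, write a computed radical-pair state as a mixture of charge transfer and local excitation:

|2⟩ ≈ a|CT⟩ + b|LE⟩.

For the donor-minus-acceptor charge operator, linearity gives

Δq₁₂ ≈ a⟨G|Δq|CT⟩ + b⟨G|Δq|LE⟩.

For small Δq₁₂, the pairwise formula becomes |V| ≈ |ΔE Δq₁₂/(Δq₁₁ − Δq₂₂)|. It therefore counts the borrowed second term as coupling and multiplies it by the large gap. This probably explains why even fairly pure states can have recombination couplings inflated 30- to 100-fold, while separation couplings stay within about threefold either way.

To undo the mixing, diagonalize Δq over G and all low-lying states, including the bright one. Eigenvalues near 0 identify neutral states, and those near ±2 identify radical pairs. Rotate the Hamiltonian into this basis. Because charge cannot distinguish states within a block, rediagonalize the Hamiltonian inside each. The remaining off-diagonal elements are the couplings.

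Findings vary among systems, so test your protein by adding states until recombination converges and comparing with the pairwise answer.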